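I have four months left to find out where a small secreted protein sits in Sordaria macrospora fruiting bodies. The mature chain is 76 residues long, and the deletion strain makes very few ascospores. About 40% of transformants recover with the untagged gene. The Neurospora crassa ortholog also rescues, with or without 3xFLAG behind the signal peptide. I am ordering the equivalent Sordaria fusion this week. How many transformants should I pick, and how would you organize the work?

Pick six per construct, but order more than one construct. Your schedule needs to survive the Sordaria fusion having no activity whatever.

The Neurospora result tells you that the Neurospora protein accepts this tag. You are adding about 22 mostly charged residues to a chain of 76, and two proteins that replace each other can still pack their ends or be processed differently. One can remain fully active while the other is disabled. There is no reliable figure for how often this happens, so let a pilot decide.

**This week:** Order your planned fusion, a single Strep version and a version tagged at the other end. Look at any structure or mutagenesis data, and expect less from insertions near important residues. Revive the tagged Neurospora complement and carry it through every experiment. Arrange an antibody against the Sordaria protein now, since that takes time.

**First transformation:** Use n = ln(0.05)/ln(1 − p), rounded up, with p as the untagged rescue frequency. At 0.4, six transformants give a 95% chance of at least one rescuer if the fusion is as active as the untagged protein. Picking sixty would not help an inactive one.

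**First decision:** Count ascospores alongside wild type, the deletion and the untagged complement. Blot for secretion and correct size. Expand constructs that rescue, noting any that do so only partly. Drop those for which several transformants secrete intact protein without recovery, however convincing the staining. A fusion can arrive at its proper destination and do nothing there.

**Imaging:** Use a working Sordaria fusion if you have one. Otherwise, image the functional Neurospora fusion and label it as a surrogate.

**Confirmation:** Fractionate wild-type material and blot for the untagged protein, with compartment markers and a cytosolic control for broken cells. An antibody that binds only denatured protein is sufficient.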